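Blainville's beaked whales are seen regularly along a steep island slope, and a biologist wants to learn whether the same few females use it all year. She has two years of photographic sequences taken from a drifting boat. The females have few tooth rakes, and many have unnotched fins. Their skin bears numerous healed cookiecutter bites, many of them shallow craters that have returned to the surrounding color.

Consider what a camera records from a crater the same color as its surroundings. With no pigment difference, the mark shows mainly through relief. It may look flat from directly abeam and emerge as the animal turns, probably because its shaded wall comes into view. A fin's profile behaves differently, becoming compressed with that same turn. The traditional demand for a perpendicular, complete fin can therefore remove the evidence of a resighting and make a resident look like a visitor. The procedure follows from this difference.

1. Since any heading may reveal a crater, retain all readable views, including distant ones and those missing the fin. Retain clear views of unmarked females too.

2. Since headings reveal different things, divide the images by surfacing and animal, then choose a best image for every combination of region, side, and angle.

3. Since craters require sharpness and tonal separation, judge them on those alone. Excellent, moderate, and poor focus score 1, 4, and 9. Ideal, reasonable, and poor contrast score 1, 3, and 9. Their sum is excellent at 2–4, good at 5–7, fair at 10, and poor from 12.

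4. Since profiles also depend on geometry, give fins their own total. Add 1, 2, or 9 for a perpendicular, slightly angled, or oblique view, plus 1 for a complete fin or 8 for an obstructed one. This is excellent at 4–6, good at 7–9, fair at 10–11, and poor from 12. Every oblique image fails here, so this total cannot decide which scar images survive.

5. Since single bites look alike, log view, mark type, body position, and scar count in a searchable table. Two people must agree on each match, using a conspicuous feature and, for indistinct fins, multiple body marks.

Support for oblique viewing is qualitative and needs checking in this species. Follow known craters through sequences to locate angle and distance limits, and compare confirmed matches with and without angled images. Verify persistence on females with recognizable fins, and verify identities genetically where possible.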